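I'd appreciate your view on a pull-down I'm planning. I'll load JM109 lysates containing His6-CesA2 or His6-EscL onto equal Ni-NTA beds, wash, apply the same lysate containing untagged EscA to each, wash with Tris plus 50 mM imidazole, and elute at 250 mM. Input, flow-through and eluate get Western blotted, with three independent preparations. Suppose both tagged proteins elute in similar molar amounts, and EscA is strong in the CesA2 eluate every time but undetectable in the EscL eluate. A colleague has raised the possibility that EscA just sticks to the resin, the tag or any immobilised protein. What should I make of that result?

I'd start with what nonspecific sticking predicts. Untagged proteins can bind nickel through surface histidines, but both columns have the same resin, tag, EscA input and washes. EscA binding to resin or tag should therefore appear in both eluates.

Could EscL simply cover the sites that EscA would otherwise occupy? Ni-NTA holds roughly tens of milligrams of protein per millilitre, or around a millimolar for a small protein. If the beds are well below capacity, both have plenty of free nickel. If they are near capacity, similar molar loads leave both largely occupied. Size differences might shift the background modestly, but strong versus undetectable probably means roughly tenfold or more. Washing with 50 mM imidazole also suppresses weak nickel binding on both.

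I'd also compare dissociation with washing time. A complex lasting seconds would disappear during a wash of roughly ten minutes, so retention suggests slow release or efficient rebinding on CesA2. A transient interaction with EscL could be missed, but that wouldn't undermine the positive result. General stickiness towards protein is answered by the comparable amount of EscL that retained nothing detectable.

I would read this as selective association of EscA with CesA2, and tell your colleague that the EscL column already tests and argues strongly against all three suggestions. EscA in the EscL flow-through would confirm that it was available and passed through. Since you used lysates, I'd write that EscA specifically co-purifies with CesA2, reserving a claim of direct binding for purified proteins.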